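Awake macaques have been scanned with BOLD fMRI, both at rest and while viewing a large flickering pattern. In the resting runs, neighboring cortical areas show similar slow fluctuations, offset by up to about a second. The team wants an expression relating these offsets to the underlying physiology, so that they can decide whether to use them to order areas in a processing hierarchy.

A voxel's signal is its trigger convolved with its hemodynamic response, so approximately:

lag = trigger arrival difference + response delay difference.

In humans, arterial arrival spans about half a second while responses vary by seconds, so the second term probably dominates. It applies to network signals too, and therefore survives global signal removal. Synchronous stimulation nearly zeroes the first term. Map stimulation lags against the activated region's mean, then correlate them with resting lags. If they agree, subtract regional response delays before ranking areas. Human findings are mixed, so macaques need this check.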